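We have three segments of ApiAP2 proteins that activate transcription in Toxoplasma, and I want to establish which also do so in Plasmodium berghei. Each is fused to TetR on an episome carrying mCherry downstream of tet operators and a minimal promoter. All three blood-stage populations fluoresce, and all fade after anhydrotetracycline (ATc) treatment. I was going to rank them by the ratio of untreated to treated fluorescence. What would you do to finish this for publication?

Make a line expressing TetR alone, and judge each segment by how far it raises mCherry above that line, with everything integrated as a single copy. In P. berghei, TetR can drive an operator reporter without any activation domain. ATc releases the whole protein, so even a fusion carrying an inert segment can glow and then fade. Your ratio could rank three inactive segments quite reproducibly, and their performance in Toxoplasma only makes them worth testing.

1. Rebuild the three fusions alongside TetR-only, keeping the locus, promoters and reporter the same. Episome numbers differ among parasites and can masquerade as differences in activity.
2. Bring in wild-type parasites to measure autofluorescence, an operator-free fusion line to see whether expression needs the operators, and a constitutive mCherry line to put brightness in context.
3. Blot for TetR to check that the proteins accumulate comparably. If you move AT-rich segments into another host, they may need recoding.
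4. Run every line on the cytometer with and without ATc. Gate schizonts on DNA content so that you compare the same stage.
5. Take the means without drug and compute fold activation = (fusion − wild type) / (TetR-only − wild type). A value of one means the segment adds nothing detectable. Should TetR-only sit almost at wild type, report fusion minus TetR-only.
6. Test each fusion against TetR-only over independent experiments, and claim activity only for a significant excess.
7. Put ATc repression in its own column, since it tells readers how well each line switches off.

The mechanism of the TetR baseline is unknown, and it is documented for just one reporter design, so your control will have to show how large it is in yours. If you submit without that line, say that expression is ATc-repressible and that each segment's contribution is undetermined.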